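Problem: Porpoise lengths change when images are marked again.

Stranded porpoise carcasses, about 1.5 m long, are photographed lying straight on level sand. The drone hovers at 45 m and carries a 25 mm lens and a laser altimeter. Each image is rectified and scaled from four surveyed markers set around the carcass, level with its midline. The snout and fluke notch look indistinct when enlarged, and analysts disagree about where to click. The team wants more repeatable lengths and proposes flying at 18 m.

Disagreement of this kind arises when each pixel covers enough ground to obscure a small landmark. Ground coverage per pixel is pixel pitch × height / focal length. With 4.5 µm pixels, that is about 8 mm at 45 m, so a two-pixel marking error is roughly 1% of a porpoise. At 18 m the same error is about 0.4%.

Descending can backfire when scale is calculated from laser height. Tilt and bad returns over water can make height error several times the instrument's rating, and that error becomes a larger share of the height as the aircraft drops. Here, the surveyed markers supply the scale. The altimeter contributes nothing to the length, so the proposal to fly lower is sound.

1. Confirm that 18 m is permitted and that the carcass and all four markers fit comfortably within the frame.

2. Check that the markers have not moved and remain level with the landmarks. A difference in level matters more as the camera gets closer.

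3. Centre the carcass, point the camera straight down, and focus. Use a shutter speed fast enough to prevent motion blur, and take pictures on several separate hovers.

4. Apply the lens calibration, then rectify and scale each image from the markers as usual.

5. Measure from the tip of the snout to the fluke notch. Have analysts agree on those definitions and then mark the images independently.

6. Calculate the standard deviation between markings and between hovers. Measure a rod of known length, placed at marker level and left out of the scaling, to check for bias.

Keep the lower height if the landmarks are clear and the spread meets your needs. If disagreement persists, look for poor focus, sand covering the flukes, or damage to the landmarks themselves.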